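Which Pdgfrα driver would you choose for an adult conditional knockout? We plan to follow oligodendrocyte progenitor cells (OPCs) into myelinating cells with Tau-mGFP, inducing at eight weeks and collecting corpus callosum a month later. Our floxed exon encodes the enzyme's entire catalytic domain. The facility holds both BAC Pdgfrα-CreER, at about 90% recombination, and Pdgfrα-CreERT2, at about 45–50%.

Best answer: Many would ask whether a truncated enzyme might stay active, but losing the whole catalytic domain settles that.

You're ranking drivers by how many target cells they hit, which says nothing about what else will glow. Off-target labeling is a property of the whole cross, and a line that is spotless with one reporter can be unusable with the next.

Your 90% line, Kang's, is a case in point. It's OPC-specific with Rosa26-YFP, whereas Tau-mGFP gives you fluorescence through callosum, cortex and beyond, with no identifiable single cells. Neither one dose nor a day 7 harvest gets around it. This comes from a single lab, and recombination in neurons, which make plenty of tau, is only a hypothesis. Even so, you'd be buying better deletion at the price of your readout.

Use the second line, Rivers's, for tracing. Pilot it at days 7 and 30 with vehicle and Cre-negative controls, and expect some PDGFRα-positive OPCs among the green cells. Keep the Kang line, minus Tau-mGFP, for confirmation, especially if tracing shows no phenotype. Put those mice on EdU (0.2 mg/mL in drinking water) from day 7 for about 24 days, check that almost every OPC is labeled, and compare EdU-positive, CC1-positive densities.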